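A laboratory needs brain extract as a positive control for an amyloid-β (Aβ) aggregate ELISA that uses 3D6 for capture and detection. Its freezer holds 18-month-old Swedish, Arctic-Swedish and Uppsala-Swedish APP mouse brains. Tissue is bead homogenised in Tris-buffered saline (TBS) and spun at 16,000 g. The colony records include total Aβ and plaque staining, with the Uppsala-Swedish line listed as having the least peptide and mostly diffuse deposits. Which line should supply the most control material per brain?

Ranking by total Aβ would put last the line that may well supply the most. To see why, follow the peptide through the preparation.

Homogenisation acts on three pools. Dense plaque cores mostly pellet at 16,000 g, contributing much to total Aβ but little to the supernatant. Small aggregates, with signal S, stay in solution even at 100,000 g. Large aggregates, with signal L, stay suspended at 16,000 g but pellet at 100,000 g. The concentrations measured after the two spins are therefore approximately:

C16 = S + L

C100 = S

Loose plaques probably break up into L. Rapid aggregation into diffuse deposits can thus lower S while raising L enough to give the highest C16. The harder spin removes L, and the ranking can reverse. Plaque compactness and spin force must be considered together: favour aged Uppsala-Swedish brain at 16,000 g, and the other two lines at 100,000 g.

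The equations lead to a pilot.

1. Homogenise each candidate identically at 1:5 in TBS, and spin for one hour at 16,000 g and 4 °C. Borrow published rankings only if buffer, spin and antibodies are comparable.
2. Record the supernatant volume V, split it, and spin one part at 100,000 g.
3. Assay both parts in dilution series. The sedimentable share is L/(S + L) = 1 − C100/C16.
4. Find the dilution factor D that brings the 16,000 g extract to the target signal, and rank by V × D.
5. If the share is high, handle the extract as a suspension. Avoid further clarification, mix while dispensing, compare first and last aliquots, and check that signal survives freezing.

S and L depend on what the antibody recognises, so repeat the pilot if it changes. Evidence for the reversal is narrow, and release from plaques is unproven. Other ages, lines or gentler homogenisation may behave differently, and long-term storage needs its own test.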